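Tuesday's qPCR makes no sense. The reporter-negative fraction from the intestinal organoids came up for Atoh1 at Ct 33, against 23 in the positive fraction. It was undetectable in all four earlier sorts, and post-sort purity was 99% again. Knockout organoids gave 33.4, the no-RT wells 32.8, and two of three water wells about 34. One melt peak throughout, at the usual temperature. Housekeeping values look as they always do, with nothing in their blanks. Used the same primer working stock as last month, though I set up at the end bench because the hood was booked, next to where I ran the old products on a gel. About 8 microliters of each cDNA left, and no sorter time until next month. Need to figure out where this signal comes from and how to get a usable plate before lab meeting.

This is almost certainly carryover of old Atoh1 amplicon from setting up beside the gel area. Water, no-RT and knockout wells all sit around 33 to 34, so the signal does not depend on Atoh1 RNA or sort purity. The normal melt peak argues against primer dimer, genomic DNA would not explain the water wells, and the clean housekeeping blanks fit a contaminant specific to this assay. One negative water well is what I'd expect with only a few copies per reaction.

What I don't know is whether it got into just that plate, the primer stock or the cDNA tubes. Before using any cDNA, I'll clean the hood with fresh 10% bleach, rinse, and use filter tips and pipettes that have never handled PCR products. Then I'll run six to eight water wells with entirely fresh reagents, and the same number with the old working primers swapped in. If only the old primers come up, that stock is contaminated. If both sets are clean, it was the bench, pipettes or Tuesday's water or mix. If both come up, I'll change workspace and reorder primers. Tuesday's opened reagents get discarded regardless.

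Once the blanks are clean, I'll dilute 3 µL of each cDNA to 12 µL and use 2 µL per well for Atoh1 in triplicate and housekeeping in duplicate, with knockout, no-RT and water controls. That leaves 5 µL in reserve and costs two cycles against the same volume undiluted. If the knockout still comes up with clean water wells, the cDNA itself is probably contaminated, and I'll need primers that bind outside the old amplicon, or fresh cDNA from any leftover RNA. I'll order that second pair today so it arrives in time.

If the rerun isn't ready for lab meeting, I can show Tuesday's plate with its controls. The negative fraction is indistinguishable from background, roughly a thousandfold below the positive, so nothing contradicts the earlier sorts.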